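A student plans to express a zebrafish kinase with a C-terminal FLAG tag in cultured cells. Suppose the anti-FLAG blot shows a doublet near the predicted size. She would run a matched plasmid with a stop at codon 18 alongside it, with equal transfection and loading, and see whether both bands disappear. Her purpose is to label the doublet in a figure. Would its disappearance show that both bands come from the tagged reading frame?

An anti-FLAG band arises either from translation through the tag or from a cross-reacting protein. An early stop blocks the first route for ribosomes starting upstream of it and leaves background alone. Bands that vanish therefore depend on that reading frame.

The blot cannot see the short, untagged product, which matters when someone infers lost function: a stop allele can lose its bands and remain fully active. Here the student is asking only where two bands come from. She should run the planned lanes and, if both bands vanish, assign them to the tagged frame.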